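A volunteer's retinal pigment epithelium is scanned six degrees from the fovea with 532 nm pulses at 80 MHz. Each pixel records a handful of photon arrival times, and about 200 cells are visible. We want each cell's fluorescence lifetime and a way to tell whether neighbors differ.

Photon counts are Poisson, with expectations that decay over time, so small pixel kernels barely sample the slow tail. Summed counts remain Poisson, so form h(t) = Σₚhₚ(t) over each cell's interior and fit two exponentials by maximum likelihood. Expect longer mean lifetimes than kernels give, possibly because the tail emerges. Counts and estimator matter, and reports are mixed, so measure the offset by fitting both ways.

Fitted amplitudes and lifetimes still trade off against each other. Therefore compare neighbors using fit-free phasors, (g, s) = Σh(t)(cos ωt, sin ωt)/Σh(t), with ω = 2π × 80 MHz.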